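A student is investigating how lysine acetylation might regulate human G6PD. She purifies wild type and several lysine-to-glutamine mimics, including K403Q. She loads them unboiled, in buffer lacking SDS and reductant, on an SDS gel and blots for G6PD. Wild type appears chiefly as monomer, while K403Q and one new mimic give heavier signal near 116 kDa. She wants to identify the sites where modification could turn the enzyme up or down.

Question 1. Does the heavier dimer signal suggest that the new mimic activates G6PD?

No, and it may mean the opposite. Although monomers are inactive, functional enzyme comes apart in this gel, leaving only about 30% dimer. When structural NADP+ binding fails, as in K403Q, the protein can form a distorted dimer with an obstructed substrate pocket. That form cannot make tetramers, resists dissociation and migrates more slowly. Even substitutions far from the NADP+ site can produce it. She must therefore find out whether the extra signal lies in the slowest band.

Question 2. How should she measure and score the mimics?

She should give every protein the same incubation, such as 850 nM in 50 mM Tris (pH 7.4) with 150 mM NaCl for 30 minutes at 23 °C. After resolving the dimer region, she draws separate boxes around its top, middle and bottom bands, plus one around the monomer. With background removed, she calculates:

Band fraction = band / (top + middle + bottom + monomer).

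She compares each fraction with wild type across three or more independent runs by one-way ANOVA and Dunnett's test. Mimics that gain top dimer and lose monomer are candidates for inhibitory sites. A larger top fraction is tentatively worse, though support for such grading is thin. Mimics resembling wild type stay tied until specific activity and thermostability distinguish them, since milder defects often look normal.

Question 3. What must she check before calling a site inhibitory?

Laboratories have had mixed results, so she should first establish that K403Q shows excess slow dimer in her hands. Next, she should confirm that the mobility difference disappears on fully denaturing SDS-PAGE. Finally, she needs activity assays and size-exclusion chromatography, for example with 500 nM protein in 80 mM sodium phosphate (pH 8.0). Low activity and missing tetramer, alongside a wild type that forms tetramer, would support her interpretation.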